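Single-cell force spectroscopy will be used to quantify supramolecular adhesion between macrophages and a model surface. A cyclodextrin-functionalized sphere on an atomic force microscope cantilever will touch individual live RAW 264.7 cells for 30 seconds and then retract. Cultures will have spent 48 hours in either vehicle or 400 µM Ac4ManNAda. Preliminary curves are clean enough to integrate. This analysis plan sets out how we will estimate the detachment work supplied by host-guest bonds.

The cells spend two days alive with an adamantane compound before the probe arrives. That exposure alone activates them, raising CD11b and taking CD86 and F-actin to roughly the levels induced by lipopolysaccharide (LPS). Because integrins and actin both influence detachment, the difference between labeled and vehicle cells cannot be assigned wholly to host-guest bonds.

1. We will confirm the exposure by following label density and proliferation at 24 and 48 hours. Slower growth can cost about a third of the MTT signal, so any toxicity call will require matched cell counts and death staining.

2. The central control will separate cage from sugar in cyclodextrin-free cultures. Arms will comprise vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid at up to 800 µM each, ManNAc at 2 mM, Ac4ManNAc at 400 µM, and LPS at 100 ng/mL for 24 hours. CD11b, CD86 and CD206 fluorescence will be divided by vehicle fluorescence. We expect soluble adamantanes to reproduce part of the response and ManNAc to do little. Contributions from acetylation and endotoxin have not been excluded, so we will assess the Ac4ManNAc arm and assay the stocks.

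3. Phalloidin cytometry and Griess measurements will precede any M1 designation. Actin should increase without nitric oxide, even in cells that look ordinary under the cantilever.

4. Each labeled batch will be probed with bare, cyclodextrin-bearing and amantadine-preblocked cyclodextrin spheres at identical load, contact time and retraction speed. The primary endpoint is W(labeled, cyclodextrin) − W(labeled, bare), where W is mean detachment work per culture. Preblocking should substantially shrink this value, although reversible competition may leave a remainder.

5. The activation endpoint is W(labeled, bare) − W(vehicle, bare). We will also test whether work against bare spheres increases with the dose of amantadine used to pretreat cells.

Our expectations rest on limited evidence with no established mechanism, so both endpoints will be reported with their uncertainty across independent cultures.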